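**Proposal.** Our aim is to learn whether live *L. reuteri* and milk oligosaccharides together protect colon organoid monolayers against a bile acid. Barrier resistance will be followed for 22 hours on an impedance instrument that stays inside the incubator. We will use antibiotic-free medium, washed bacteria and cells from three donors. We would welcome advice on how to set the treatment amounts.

**Review.** Cooling during readings often disturbs resistance measurements, but your plates never leave the incubator.

The harder matter is dosing a treatment that reproduces while you watch. Over many hours, a small population with a suitable food can become a large one, while a large population may reach the same size unaided. Adding more at the outset can therefore shrink the very contrast you want.

If *L. reuteri* benefits from these sugars, a conventional inoculum of 10⁷ cfu/mL or more could make them seem dispensable. I can only suspect this for organoids and bile acid. With *L. rhamnosus*, T84 cells and toxin A, the pair works best near 10⁵ and fails above 10⁷, probably in part for this reason. Your optimum may differ, or there may be no synergy.

I recommend beginning around 10⁵ cfu/mL, within a tenfold series spanning 10³ to 10⁸. Run every density with and without oligosaccharides, at a sugar concentration giving under 10% protection alone, and apply the bile acid throughout the series. Resist choosing from the unchallenged traces or the colour of the medium. In the toxin assay, overloaded monolayers keep their resistance until stressed, and well-protected ones can sit at pH 5. Your working dose should be the one at which joint protection most exceeds the sum of the individual effects. Widen the range if the peak is at an edge, and verify it on new monolayers.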